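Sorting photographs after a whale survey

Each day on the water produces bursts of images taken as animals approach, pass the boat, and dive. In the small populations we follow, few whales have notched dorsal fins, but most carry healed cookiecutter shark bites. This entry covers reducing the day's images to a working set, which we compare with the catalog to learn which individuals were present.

1. Retain any image with readable fin or body detail, including distant, angled, and partial shots and clear views of unmarked whales. The usual broadside rule protects fin outlines from foreshortening, but bite scars are hollows and may be plainest as a whale approaches or leaves.

2. Sort by surfacing and animal, then pick the best image of each region per side and angle. Different angles can reveal different scars.

3. Rate body marks by adding focus (1, 4, 9) and contrast (1, 3, 9), each listed best to worst. Sums through 4 are excellent, 5–7 good, 10 fair, and higher poor. This judges clarity without penalizing viewpoint.

4. For fins only, add angle (1 perpendicular, 2 slight, 9 oblique) and visibility (1 complete, 8 obstructed). Never reject scar images on this total, because even perfect oblique shots reach a poor 12.

5. Log view, mark type, location, and count for searching. To limit false matches, two examiners must agree, using one conspicuous feature and, for plain fins, multiple body marks.

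6. Track familiar scars across bursts to set working limits, since no best angle has been established.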